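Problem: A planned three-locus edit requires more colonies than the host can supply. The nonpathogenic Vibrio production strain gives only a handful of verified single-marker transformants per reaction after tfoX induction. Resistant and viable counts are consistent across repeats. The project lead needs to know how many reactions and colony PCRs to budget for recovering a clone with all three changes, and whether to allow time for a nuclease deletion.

Action: Hold the budget, because the current frequency may reflect a shortage of the second competence regulator, QstR. Ahead of any nuclease deletion, measure transformants per viable cell with empty vector, tfoX and co-expressed tfoX-qstR, keeping donor amounts equal. Weak hosts can gain roughly a hundredfold, but this is sparsely documented, so use your own result. Do not assume a benefit for efficient or completely negative hosts. Then measure co-transformation of unselected edits under the winning condition and budget from that, since more resistant colonies do not guarantee more multiply edited clones.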